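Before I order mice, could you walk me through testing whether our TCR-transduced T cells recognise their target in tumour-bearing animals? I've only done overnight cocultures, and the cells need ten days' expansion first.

I'd start with a small pilot using antigen-positive and antigen-negative versions of the same tumour on opposite flanks, and look for selective T cell activation in the positive one. Use NSG mice for human cells, with a tumour carrying the right HLA, or syngeneic hosts and congenically marked donors for mouse cells.

- Order five mice each for your TCR and an irrelevant-TCR or mock-transduced control, plus a couple of spares. Add five to receive your TCR with only antigen-negative tumours, since divided cells recirculate and the opposite flank can't serve as a negative for division. Allow a week to acclimatise.
- Implant subcutaneously, typically 0.2 to 0.5 million cells for fast mouse lines or 2 to 5 million for human lines. Time the ten-day expansion to finish when tumours reach 50 to 100 mm³, often 7 to 14 days after implantation. Check growth rates first if they're unknown.
- Before transfer, confirm viability, TCR expression and recognition of both lines in your usual coculture, without added peptide. Only the positive line should trigger a response.
- Label with CellTrace Violet just before transfer, and inject about 5 million TCR-positive cells intravenously in 100 to 200 µl PBS. Immunocompetent hosts usually benefit from 4 to 5 Gy irradiation the day before, and human cells often persist better with IL-2 support.
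- Harvest tumours and spleen on day 3 to 5, adding draining nodes in syngeneic mice. Measure donor cells per gram with counting beads, along with dye dilution, 4-1BB, PD-1, CD25 and Ki-67.

The main trap is that expanded cells are already activated and may keep dividing without antigen, so look for dye dilution beyond that in the antigen-negative mice. Trust CD69 or a reporter such as Nur77-GFP only if it separates those groups too, as either may miss recognition in expanded cells. Rest the cells in low IL-2 or IL-7/IL-15 for the last two days, and use the untransduced cells within each tumour as an internal control. Peptide restimulation only shows what the cells can do. For cytokine made in vivo, keep brefeldin A in the digestion buffers and stain for interferon gamma without restimulating.

Recognition should depend on both the TCR and the antigen. If few cells arrive, check the spleen to separate poor engraftment from poor homing, and try day seven. For efficacy, follow up with single tumours in eight to ten mice per group, remembering that human cells can cause graft-versus-host disease from about four weeks.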